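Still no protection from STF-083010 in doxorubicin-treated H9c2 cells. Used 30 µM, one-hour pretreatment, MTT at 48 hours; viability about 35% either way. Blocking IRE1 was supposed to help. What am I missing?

IRE1 may simply not drive this death, since doxorubicin kills largely through DNA and mitochondrial damage, and XBP1s can be protective. Measure Xbp1 splicing at 6, 24 and 48 hours with and without STF-083010, using thapsigargin as a positive control.

- If doxorubicin doesn't induce splicing, there is probably little RNase activity to block.
- If splicing persists with inhibitor, try fresh compound at 50 to 60 µM, replenished at 24 hours, because it is unstable in solution.
- If splicing is induced and blocked, the insult may be too severe. Titrate doxorubicin to 60 to 70% viability.

Include inhibitor alone, and count live and dead cells, because MTT also reflects metabolism and growth arrest.

STF-083010 blocks only the RNase, so IRE1 could still signal to JNK. That varies between systems, so check phospho-JNK with and without IRE1 knockdown. If knockdown also fails to protect, accept the negative.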